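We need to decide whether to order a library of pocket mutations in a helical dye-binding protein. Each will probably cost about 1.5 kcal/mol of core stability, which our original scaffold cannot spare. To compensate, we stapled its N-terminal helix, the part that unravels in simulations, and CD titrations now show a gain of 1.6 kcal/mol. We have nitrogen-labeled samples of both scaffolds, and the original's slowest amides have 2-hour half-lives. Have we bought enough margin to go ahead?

Hold the order until you have measured the core's gain. Your staple secures a labile helix, whose melting contributes to the CD curve and can inflate a two-state estimate. The pocket mutations will draw on core stability, which may have risen very little.

Run exchange on both scaffolds, expecting similar rates and treating the roughly fifteenfold slowing implied by CD as a likely ceiling. Collect two-dimensional spectra densely from 30 minutes to 6 hours, plus a few over the next three days. Aim for 5% precision, match the titration conditions and check for self-association. Early one-dimensional spectra may reveal stronger protection beside the staple.

For the most protected core amides, calculate PF = k_intrinsic/k_observed. Under EX2 conditions, your added margin is RT ln(PF_stapled/PF_original). Covering 1.5 kcal/mol at 25 °C requires about a thirteenfold ratio, whereas twofold buys only 0.4 kcal/mol.

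Such overestimates are not widely documented, so your scaffold may yet pass. If it falls short, stabilize the core before ordering. The staple could still be worth keeping for protease resistance, which you can test separately.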